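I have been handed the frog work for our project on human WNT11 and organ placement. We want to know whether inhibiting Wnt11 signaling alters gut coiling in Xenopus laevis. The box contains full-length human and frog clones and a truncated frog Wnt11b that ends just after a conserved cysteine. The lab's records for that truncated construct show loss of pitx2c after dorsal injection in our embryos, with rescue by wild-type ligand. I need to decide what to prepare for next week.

A hasty result would blame every odd gut on disturbed laterality, when an embryo that gastrulated badly may simply be unable to coil its gut. My scoring has to keep those cases apart.

Do I also need to reconsider where the protein ends? That matters when an endpoint is copied to another ortholog. The aligned cut gives a weak human WNT11 inhibitor, and stopping 12 residues earlier helps it, although that change weakens frog Wnt11b. If I were truncating the human clone, I would build several neighbors and compare their abundance and pitx2c patterns.

But I will be injecting the very frog construct that already gives rescuable inhibition in our embryos. No endpoint is being transferred, so I will use it as it is.

1. I will sequence the stock to confirm that it matches the recorded construct, including the stop codon.

2. I will make capped mRNA and check its integrity and concentration.

3. I will inject dorsally at our recorded stage and dose. Sibling groups will be left uninjected, given full-length Wnt11b, or given the inhibitor with the established rescue dose.

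4. I will fix some of each group for pitx2c and record left, right, bilateral and absent expression separately. I expect more absent expression with the inhibitor and mainly bilateral expression among embryos affected by excess ligand. This is my routine check that the injections worked.

5. I will raise the rest and score coiling blind as normal, reversed or otherwise abnormal. Deaths and severe axis defects will get their own columns.

6. I will use the first clutch's rates to set embryo numbers, then repeat with independent clutches and compare groups within each.

There is no cloning to order. My preparation this week is to verify the stock, make the mRNA and book the frogs.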